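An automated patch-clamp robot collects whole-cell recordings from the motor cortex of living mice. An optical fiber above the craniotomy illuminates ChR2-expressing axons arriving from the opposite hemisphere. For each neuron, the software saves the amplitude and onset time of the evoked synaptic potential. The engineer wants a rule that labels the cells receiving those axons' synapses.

Onset latency equals terminal release time plus synaptic delay plus any time spent in relay neurons.

Relays require spikes, whereas strongly illuminated terminals in vivo evidently do not. Therefore, stimulate at about 20 mW, apply 1 mM tetrodotoxin topically, confirm spike block, and stimulate again. Only direct responses survive, so the convulsant 4-aminopyridine, which rescues them in slices, is unnecessary.

Direct responses also lack the relay term, so they start earlier. Choose the pre-drug latency separating survivors from the rest, around 5 ms. If separation is clean, the robot can label subsequent cells without drugs at unchanged illumination.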